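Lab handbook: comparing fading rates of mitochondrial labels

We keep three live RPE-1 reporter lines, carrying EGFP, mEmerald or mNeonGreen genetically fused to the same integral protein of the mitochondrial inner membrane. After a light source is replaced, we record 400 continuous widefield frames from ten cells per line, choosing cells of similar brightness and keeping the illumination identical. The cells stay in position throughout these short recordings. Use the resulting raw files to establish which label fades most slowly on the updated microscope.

Use ordinary whole-cell intensity for this job. Masking mitochondria frame by frame becomes necessary with small-molecule stains that can leave light-damaged mitochondria and continue to shine in the endoplasmic reticulum. The labels in these lines are part of a membrane protein and cannot escape in that way. The cell's fluorescence therefore remains a fair measure of its mitochondrial label.

1. Open the original files and confirm that exposure and gain were constant and that no cell is saturated. Clipped or rescaled values would distort the shape of the decay.

2. Draw one outline around each entire cell and use it throughout. Mitochondria moving within that boundary stay in the measurement, so they need no tracking.

3. Place a second region on a nearby area without cells. This captures camera offset and fluorescence from the medium, which would otherwise make the fractional loss look too small.

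4. Scroll through the movie and exclude it if focus drifts. Defocus can alter intensity for reasons unrelated to the label.

5. Export the mean cell intensity C and mean background B for all frames. Background needs its own time course because the medium can fade too.

6. Calculate the remaining fraction at frame n as [C(n) − B(n)]/[C(1) − B(1)]. Normalizing each cell to itself prevents brighter cells from dominating the average.

7. Note when each curve first reaches 0.8, and read its value at frame 400. Both are worth keeping, since labels that begin alike may diverge later. Enter "not reached" if the curve stays above 0.8.

8. Compare the median and spread for the three lines, and recommend the label that retains the most signal. Treat differences that are small relative to the scatter as unresolved.

9. File the curves with the illumination power, filters and exposure time. Fading rates depend on those conditions and may not carry over to another instrument.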